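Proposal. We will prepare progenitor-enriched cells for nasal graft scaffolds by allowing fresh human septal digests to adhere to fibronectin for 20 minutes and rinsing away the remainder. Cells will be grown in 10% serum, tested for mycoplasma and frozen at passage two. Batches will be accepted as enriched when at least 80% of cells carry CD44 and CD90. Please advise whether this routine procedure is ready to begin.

Review. My concern is an acceptance test applied only to the selected material, after a further processing step. If that later step produces the tested property by itself, batches will pass whether or not the selection achieved anything.

Expansion can do exactly that to septal cells. By first passage, CD44 can climb to around 90% and CD90 to 85% or more, regardless of adhesion. You could certify ordinary cells as enriched, having rinsed away nearly half of a small biopsy along with the means of finding out.

I would amend the procedure first. About half of a fresh septal digest can stick within 20 minutes, some five times the articular figure. This large fraction can grow much like the unattached and unsorted cells, and has shown no gain in matrix over unsorted cells. The evidence is thin and laboratories disagree, so a local check is needed.

For the first several donors, reserve an unsorted aliquot, save the rinses and record the percentage attached. Measure markers before and after culture. Compare the three populations at the same passage for growth and for glycosaminoglycan after 21 days in alginate. Include collagens I and II, where results conflict, and bone, fat and cartilage differentiation, where the ability of unattached cells is uncertain. Keep the adhesion step only if it improves matrix production, and otherwise seed the scaffolds with unsorted cells.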